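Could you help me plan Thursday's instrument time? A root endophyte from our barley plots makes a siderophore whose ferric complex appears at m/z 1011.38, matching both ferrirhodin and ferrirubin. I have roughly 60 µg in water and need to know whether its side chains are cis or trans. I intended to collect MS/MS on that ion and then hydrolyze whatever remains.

Spend Wednesday removing the iron. The ferric isomers yield much the same fragments, but the free ligands differ enough that hydrolysis should be unnecessary.

Start with an aliquot, as the recipe was made for milligrams. Give it excess 8-hydroxyquinoline for 30 minutes at 60 °C, wash five times with chloroform, and desalt the water layer on C18.

On Thursday, confirm the 52.91 Da decrease in positive electrospray and select the protonated ligand, m/z 958.47. Collect ion trap spectra at and around 35% normalized collision energy.

If your compound is trans, expect many fragments, including an intense one at 828.399. This comes from ejecting internal hydroxyornithine (130.074 Da) without losing any acyl group. If it is cis, expect little besides acyl losses in steps of 112.052 Da, at 846.42, 734.37 and 622.32.

Request resolving power near 100,000, because cis gives a minor acyl-plus-water loss at 828.410. Label your conclusion an MS/MS assignment. The supporting evidence is narrow and does not cover mixed geometries, so compare with standards if neither pattern clearly prevails.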